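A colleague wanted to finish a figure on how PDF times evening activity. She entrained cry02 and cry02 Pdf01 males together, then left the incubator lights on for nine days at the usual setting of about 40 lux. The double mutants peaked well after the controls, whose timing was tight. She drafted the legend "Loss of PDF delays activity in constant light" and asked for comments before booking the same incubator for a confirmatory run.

Her records support only "activity peaked later at 40 lux," with a warning that brighter light may remove or reverse the difference. The visual system still detects light without CRY, and when PDF is missing too, brightness can move the peak by many hours. Her tidy controls offer no reassurance, since cry flies hardly respond this way. Another run at 40 lux would miss the problem again.

She should spend that run on roughly 30, 300 and 1,000 lux, metered at the tubes, with about 30 flies per genotype at each level. Entrainment and temperature must match, and she should note the lamp type. Phase should come from each fly's cosine peak on the second day, well before the mutant rhythm fades. Period and rhythmicity belong beside it.

At each level, she should subtract the control circular mean from the mutant one, wrap it to within twelve hours, and bootstrap flies to compare these differences. Her legend can stand only if the delay holds at every level and in a repeated series. Even then, saying that the clock shifted would require examining PER in clock neurons.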